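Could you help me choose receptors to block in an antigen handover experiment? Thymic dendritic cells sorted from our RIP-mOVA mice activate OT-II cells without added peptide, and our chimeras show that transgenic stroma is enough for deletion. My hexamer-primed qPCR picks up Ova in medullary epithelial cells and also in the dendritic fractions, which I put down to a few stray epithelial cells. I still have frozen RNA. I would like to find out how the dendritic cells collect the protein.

First establish that they collect it, because blocking uptake could mislead you if they make OVA themselves. RIP-mOVA gives qPCR signal in several antigen-presenting subsets, whereas RIP-OVAhi gives it only in mature medullary epithelium. Hexamers copy both strands, so yours could be antisense, although real expression remains possible. Your chimeras cannot distinguish these.

1. Survey all subsets against nontransgenic counterparts. Express Ova and an epithelial marker relative to mature medullary epithelium as 2^(−ΔΔCt). A large Ova excess argues against stray cells.
2. Most importantly, reverse-transcribe separate aliquots with the reverse primer for sense, the forward primer for antisense, and no primer for background. Validate this locally, using tagged primers if background is substantial.
3. Estimate background-subtracted sense (S) and antisense (A) copies from standard curves. Report S and S/(S+A).
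4. Confirm by in situ hybridization for sense RNA with cell markers.

Screen receptors in subsets that present antigen while lacking sense RNA. Otherwise, consider verified RIP-OVAhi mice, remembering that their secreted OVA may enter by different routes.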